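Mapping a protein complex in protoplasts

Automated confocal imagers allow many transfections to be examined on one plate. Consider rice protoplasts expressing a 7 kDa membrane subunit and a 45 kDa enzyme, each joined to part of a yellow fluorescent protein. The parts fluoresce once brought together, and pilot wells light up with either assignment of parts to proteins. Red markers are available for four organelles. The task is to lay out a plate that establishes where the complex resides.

The essential layout is two fragment assignments multiplied by four markers, giving eight conditions before controls. Assignments are not interchangeable, because a fragment beside a targeting signal may hide one destination without abolishing fluorescence elsewhere. Its mass does not reliably predict this, so selecting the smaller tag can leave a whole compartment undetected.

Extend the grid to both termini of the subunit and several plasmid doses, since tag position and abundance can also alter sorting. Analyze each condition individually. An organelle that stays dark in one arrangement remains a candidate.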